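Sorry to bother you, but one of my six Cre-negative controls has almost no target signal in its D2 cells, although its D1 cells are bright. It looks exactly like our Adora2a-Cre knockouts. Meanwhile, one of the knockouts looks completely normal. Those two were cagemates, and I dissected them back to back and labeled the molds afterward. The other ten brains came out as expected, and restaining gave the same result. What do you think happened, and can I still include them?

You most likely swapped the two brains when labeling the molds. Unexpected germline recombination wouldn't spare D1 cells, and two exactly reciprocal results point to an exchange. The other possibility is that their tail samples or ear marks were mixed up earlier.

Genotype the brains themselves. Scrape a few unstained sections from each block into separate tubes, using fresh blades, and run Cre and flox PCRs alongside known positive and negative brains. A Cre probe on spare striatal sections also works. Re-genotyping any saved tails helps locate the mix-up, which matters if you have behavioral data.

If the genotypes confirm a swap, relabel them, include both and document the correction. If you can't confirm it, exclude both, since reassigning them by target signal is circular. Next time, label the molds before dissecting.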